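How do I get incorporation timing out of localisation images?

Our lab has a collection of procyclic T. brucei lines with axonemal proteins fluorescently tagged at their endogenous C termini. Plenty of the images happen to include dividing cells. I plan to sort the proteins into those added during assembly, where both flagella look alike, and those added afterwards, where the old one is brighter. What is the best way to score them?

Your "both alike" group needs a second construct before you can call it early. Late proteins can land there because C-terminal tagging sometimes removes their bias towards the old flagellum, even though localisation looks perfect. The usual cassette replaces the 3′ untranslated region (UTR), which often controls expression, and the tag might also disrupt contacts that postpone incorporation. Neither the cause nor the frequency is established.

Retag those proteins at the N terminus, leaving the 3′ UTR alone. Both versions should carry the same fast-maturing fluorophore, either mNeonGreen or mScarlet-I. Slow maturation could wrongly put proteins in your other group.

In each cell with two flagella, measure signal above background per unit length, skipping very dim examples. Plot the posterior (new) to anterior (old) ratio against new flagellum length, one construct at a time. Score a protein as early when both versions sit near one. When only the N-terminal version prefers the old flagellum, suspect a late protein and seek confirmation by antibody or electron microscopy in unmodified cells. Label anything you cannot recheck as "fusion enters growing axonemes; native timing unresolved".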